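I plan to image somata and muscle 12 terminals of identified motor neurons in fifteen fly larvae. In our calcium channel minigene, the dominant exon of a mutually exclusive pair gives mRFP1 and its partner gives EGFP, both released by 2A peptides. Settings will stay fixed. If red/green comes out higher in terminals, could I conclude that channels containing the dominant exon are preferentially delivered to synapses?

You would be inferring a molecule's whereabouts from a detached proxy, with each alternative tied to just one label. A spatial difference in that arrangement might belong to the label, to what it encodes, or to the measurement.

Your fluorophores aren't attached to channels, so red-rich terminals can't establish channel delivery. Red might also simply be detected better there, making you overstate the exon's enrichment.

That said, a true reporter shift is plausible. In these neurons, soluble reporters can favor the dominant exon more in terminals than in somata. The cause is unknown, and the evidence is from one gene.

Build the reverse color assignment and calibrate each compartment separately. For both constructs, calculate log2 of the terminal dominant-to-minor ratio divided by the somatic one, with larvae as replicates. Two positive values support an exon-linked shift, while opposite signs indicate a color effect. Try sparser expression and vary the background estimate, since stray light could fool both constructs. If the shift survives, report it as a compartment difference in the reporter, and keep any comparisons between neurons within one compartment.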